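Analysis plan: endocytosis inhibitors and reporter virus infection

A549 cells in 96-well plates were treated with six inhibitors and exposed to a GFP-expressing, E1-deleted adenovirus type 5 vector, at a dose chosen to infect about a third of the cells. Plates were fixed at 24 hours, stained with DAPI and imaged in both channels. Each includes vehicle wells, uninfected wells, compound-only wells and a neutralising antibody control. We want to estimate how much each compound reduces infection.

The green signal in these images arises when a vector particle enters a cell and delivers its genome to the nucleus, after which GFP accumulates. Counting green cells is reliable provided that those cells remain fluorescent until fixation.

That condition can fail with viruses that fuse and kill their hosts, because dying syncytia lose GFP and must be found as clusters of nuclei. This vector lacks E1, which A549 cells do not supply, and it does not fuse cells. At this dose and time it causes no lytic infection. We will therefore use the ordinary percentage of GFP-positive cells, with no syncytium detection.

1. We will segment nuclei in the DAPI channel and inspect the outlines in a sample of fields from each plate.
2. We will measure background-corrected GFP intensity in each nucleus and a narrow ring around it. The positive threshold will be set from uninfected wells and applied across that plate.
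3. We will pool the fields within each well and calculate percent infection as 100 × GFP-positive cells / total cells. Wells will serve as the replicates within a plate.
4. We will calculate percent inhibition as 100 × (vehicle − treated) / (vehicle − uninfected), using the means of controls on the same plate.
5. We will report nuclei per imaged area beside each inhibition value. Compound-only wells will show whether a treatment removes cells or is itself fluorescent.
6. We will accept a plate only if the neutralising antibody clearly lowers the green fraction while preserving cell number, and will summarise each compound by its mean inhibition and the spread among replicates.

A lower green fraction with a normal cell count will be read as reduced vector entry or expression. A fall accompanied by substantial cell loss will be flagged as possible toxicity.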